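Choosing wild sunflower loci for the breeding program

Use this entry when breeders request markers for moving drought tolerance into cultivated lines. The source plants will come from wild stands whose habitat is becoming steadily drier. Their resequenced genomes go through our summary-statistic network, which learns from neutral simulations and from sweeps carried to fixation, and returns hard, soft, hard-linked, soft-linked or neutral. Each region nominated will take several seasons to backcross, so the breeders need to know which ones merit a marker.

1. First classify simulated, centered sunflower hard sweeps at 30%, 60% and 90% frequency, plus fixed and neutral controls. Drought alleles may still be rising, and performance on these varies among labs.
2. Count the wrong labels. In mosquito simulations most unfinished hard sweeps are called linked, conceivably through resemblance to sweep flanks, and such loci would never reach breeders.
3. If errors are frequent, retrain with partial hard, partial soft and two matching linked classes, which can recover most missed hard sweeps.
4. When held-out detection rises and the controls hold up, design markers for partial and completed sweeps alike.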